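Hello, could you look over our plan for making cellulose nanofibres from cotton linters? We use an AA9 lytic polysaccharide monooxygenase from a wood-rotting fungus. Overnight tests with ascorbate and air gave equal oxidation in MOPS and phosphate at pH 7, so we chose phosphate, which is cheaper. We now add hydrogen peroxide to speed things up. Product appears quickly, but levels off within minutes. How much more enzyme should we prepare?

Revisit the buffer before making more. Your overnight tests were probably limited by slow peroxide generation, so they could not clear phosphate. In certain LPMOs it makes copper reduction around ten times slower and shortens survival under peroxide. Not all respond, and the evidence is narrow, so here is how I would check yours.

First, follow the whole reaction in both buffers at identical pH and temperature, starting with 100 µM ascorbate and 50–100 µM peroxide. Dilute the enzyme enough to see the starting slope, and note slope and total turnover separately.

Second, measure peroxide at the plateau. If it is gone, you simply ran out. If some remains and fresh enzyme restarts consumption, your enzyme was inactivated.

Third, try 25–800 µM ascorbate, then several cotton loadings. Each reduction pays for many cuts, so sluggish reduction costs product only when re-reduction falls behind. Poorly accessible cotton makes that plausible, and a gap widening at low ascorbate or loading would support it. Be wary of high-ascorbate yields, since copper from damaged enzyme can generate extra peroxide.

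If MOPS extends the lifetime, switch before scaling up.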